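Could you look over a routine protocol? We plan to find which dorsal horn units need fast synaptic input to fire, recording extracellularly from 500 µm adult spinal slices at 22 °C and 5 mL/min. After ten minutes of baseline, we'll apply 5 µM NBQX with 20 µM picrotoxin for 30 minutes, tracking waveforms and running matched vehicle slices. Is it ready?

You will be calling units unaffected if they haven't changed by a fixed time, and such a cutoff can confuse a late response with none. On an antibiotic test plate, for instance, a zone that is empty overnight can hold surviving colonies by 40 hours.

For that to happen, the effect must still be developing when you read it. It would be with the Ih blocker ZD7288, which at 10 µM needs about 90 minutes in these slices, probably in part because it penetrates slowly. Half an hour would make Ih-dependent neurons look resistant.

Your only drugs, however, are the synaptic blockers, and for them 30 minutes suffices at this thickness, temperature and flow. Run the protocol as written, comparing the last five minutes of exposure with baseline.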